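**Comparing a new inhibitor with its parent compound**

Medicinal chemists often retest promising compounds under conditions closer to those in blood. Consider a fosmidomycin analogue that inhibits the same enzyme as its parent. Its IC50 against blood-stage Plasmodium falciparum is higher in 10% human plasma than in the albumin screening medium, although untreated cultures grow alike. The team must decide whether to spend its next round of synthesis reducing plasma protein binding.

A plasma shift need not reflect binding. Fosmidomycin itself barely binds, yet removing lipids from 10% plasma makes it roughly three times as potent. Inhibited parasites salvage a plasma lipid, probably geranylgeraniol, for protein prenylation. The figure is provisional and cannot be assumed for analogues, so test both compounds together.

Prepare whole and delipidated plasma from each donor. Remove solvent by dialysis, and add 30 µM palmitate, 30 µM oleate and 6 µM cholesterol to the depleted medium. Pilot nine twofold concentrations centered on a third of each whole-plasma IC50, extending them until both plateaus appear. Summarize concurrent, donor-matched whole/delipidated IC50 ratios by their geometric mean.

Next, confirm rescue with 5 µM geranylgeraniol over a higher dose range. Where possible, test a prenol kinase knockout over a much lower range. A shift that disappears in the knockout implicates salvage, which reducing protein binding would not fix. One that persists suggests binding or residual solvent.

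Neither the delipidated medium nor lipid-rich screening albumin measures potency without salvage, because prenols remain available in both.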